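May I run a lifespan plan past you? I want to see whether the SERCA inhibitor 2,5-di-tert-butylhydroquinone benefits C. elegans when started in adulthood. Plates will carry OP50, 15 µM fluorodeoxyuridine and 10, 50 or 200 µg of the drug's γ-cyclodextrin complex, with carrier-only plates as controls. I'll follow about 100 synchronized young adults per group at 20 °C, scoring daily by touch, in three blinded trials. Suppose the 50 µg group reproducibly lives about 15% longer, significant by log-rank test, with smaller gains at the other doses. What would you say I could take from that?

You could take it that the compound, started in adulthood, modestly extends C. elegans lifespan under your culture conditions, with 50 µg of complex the best of the three doses tested.

If controls average roughly 18 to 20 days at 20 °C, a 15% gain is about three days. Daily scoring of 100 animals per group can resolve that comfortably, and seeing it in three blinded trials is more persuasive than any one log-rank value. The carrier-only plates account for the cyclodextrin, and starting with young adults means that slower larval development can't be supplying the extra days.

I do pause over the fluorodeoxyuridine, since it can alter lifespan in some genotypes and under some stresses. But 15 µM is at the low end of the usual range, and every group receives it, so any effect of its own is already in the control curve. It would need a specific interaction with your drug to produce the difference, and nothing here points to one. I'd state it among the conditions and keep the conclusion.

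The smaller gains on either side of 50 µg also make sense. Too little drug would do little, while too much inhibition of an essential calcium pump would begin to cost the animal. Three doses only locate the optimum broadly, and you'd need to compare them directly before saying that 50 µg is significantly better than its neighbours.

The result would fit the idea that partial SERCA inhibition is beneficial, although survival curves alone don't identify the target, and that would be a separate experiment. For the question you're asking, the plan is sound. I'd run it as written and report each trial's curves, mean lifespan and censored numbers, describing the finding as a reproducible extension of about 15% from adult-onset treatment.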